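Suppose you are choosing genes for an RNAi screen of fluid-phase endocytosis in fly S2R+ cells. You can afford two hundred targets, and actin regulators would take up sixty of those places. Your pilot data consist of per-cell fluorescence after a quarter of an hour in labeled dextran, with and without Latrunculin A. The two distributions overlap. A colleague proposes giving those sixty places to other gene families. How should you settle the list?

Keep those genes until you have measured entry itself. Your cells spit fluid back out, around two-fifths of it in five minutes. Latrunculin cuts entry by more than half but also holds dextran inside, so a long incubation can look normal.

Redo the pilot with one minute of labeling. Then load untreated cells, wash them, and track dextran loss over the first few minutes with and without drug. If entry and loss both fall, actin regulators belong on your list. Screen with the brief pulse too, or you could miss them again.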